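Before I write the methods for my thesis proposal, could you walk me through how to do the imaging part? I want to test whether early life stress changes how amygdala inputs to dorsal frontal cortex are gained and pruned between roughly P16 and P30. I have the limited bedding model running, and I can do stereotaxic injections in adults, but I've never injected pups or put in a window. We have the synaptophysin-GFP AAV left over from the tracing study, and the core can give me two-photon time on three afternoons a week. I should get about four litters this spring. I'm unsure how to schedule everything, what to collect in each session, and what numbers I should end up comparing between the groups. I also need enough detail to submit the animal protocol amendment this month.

I'd inject neonatally and measure net bouton density through a chronic window, adding movies for dynamics. Young synaptophysin puncta, even large ones, can move, split and merge within minutes, so matching across days can inflate gains and losses, probably most at younger ages. Your movies will show how mobile amygdala boutons are. Treat spring as a pilot, since litter is your experimental unit and you'll have two per condition.

1. Practice both surgeries now with an experienced trainer, and check that your AAV isn't Cre-dependent.

2. At P1 to P2, before limited bedding, inject 50 to 100 nL into basolateral amygdala under hypothermia, using dye-verified coordinates. Allow six pups per litter, expecting half to be usable.

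3. At P14 to P15, implant a 3 mm window and light headbar. First confirm histologically that labeled axons reach superficial dorsal frontal cortex by P16. If not, use fixed tissue at several ages.

4. Image at about P16, 18, 21, 23, 25, 28 and 30, under 1 to 1.5% isoflurane with warming, for under an hour.

5. Collect a vessel map and the same four to six layer 1 stacks (920 nm, constant power below 40 mW, 0.15 µm pixels, 1 µm steps). Then image one small volume every 30 seconds for up to 30 minutes.

6. Compare density and its net change, plotting each field before pooling. Balanced gain and pruning won't show. From movies, compare the fraction moving within five minutes, and splits and merges per punctum per minute. Score blind and report by mouse and litter, excluding sessions with bone regrowth or shifted brightness. Verify injection sites afterward.

The amendment should cover both survival surgeries, analgesia, repeated anesthesia, AAV, practice animals, weaning, perfusion and endpoints for maternal rejection, poor growth and window failure. Include unoperated littermates, since surgery is itself a stressor.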